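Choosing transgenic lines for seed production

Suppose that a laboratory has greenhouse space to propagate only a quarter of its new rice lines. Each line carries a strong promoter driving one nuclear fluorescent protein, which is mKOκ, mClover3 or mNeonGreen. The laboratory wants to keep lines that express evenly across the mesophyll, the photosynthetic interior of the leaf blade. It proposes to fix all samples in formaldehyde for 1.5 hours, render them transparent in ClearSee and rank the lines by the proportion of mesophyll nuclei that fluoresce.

A count of fluorescent nuclei reflects both expression and how well the protein withstands preparation. In rice leaf blade mesophyll, the proposed treatment leaves nuclear mKOκ bright, as it does mTurquoise2 and tdTomato. It leaves mClover3 hard to detect and mNeonGreen faintly visible only at cut edges. The ranking would thus favour mKOκ lines and discard useful green ones. One likely, though unproven, explanation is that ClearSee unfolds insufficiently fixed proteins.

The lines should be sorted by reporter before any leaf is cut.

The mNeonGreen lines are examined alive, since even scraping or overnight fixation fails to preserve enough signal. Pass a razor blade two or three times over the upper face of a 4 cm segment, move it into phosphate-buffered saline (PBS) and mount that face towards the objective.

The other lines are cleared in five steps.

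1. Scrape the mClover3 leaves in the same way, leaving the mKOκ leaves intact.
2. Immerse 5 mm pieces in 4% formaldehyde, freshly prepared from paraformaldehyde and containing 0.1% Silwet L-77.
3. Hold them under vacuum at room temperature for three hours for mClover3 or 1.5 hours for mKOκ. Break and restore the vacuum five times initially, then every 15 minutes.
4. Give two one-minute PBS washes.
5. Rock gently at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v), renewed every one to three days. Allow four days for young leaves and up to four weeks otherwise.

Scraping removes some mesophyll along with the epidermis, so only surviving cells are scored. Identically prepared wild type, viewed at the same depth and settings, defines the background, including the autofluorescent structures in live leaves. Because the preparations differ, rank lines within each reporter group, and give the greenhouse space to the best of each.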